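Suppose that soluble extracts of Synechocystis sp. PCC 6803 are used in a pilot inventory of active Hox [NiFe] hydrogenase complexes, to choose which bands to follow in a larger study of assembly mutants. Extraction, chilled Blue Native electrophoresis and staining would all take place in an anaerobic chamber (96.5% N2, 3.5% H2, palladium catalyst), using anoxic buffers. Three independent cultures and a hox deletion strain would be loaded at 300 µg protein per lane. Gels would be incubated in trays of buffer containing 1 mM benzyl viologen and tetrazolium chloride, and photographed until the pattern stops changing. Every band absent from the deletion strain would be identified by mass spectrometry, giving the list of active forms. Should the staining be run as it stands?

For this list to be useful, the complexes must survive the gel, the bands must depend on Hox, and every active form must get a fair chance to stain. Anoxic handling and chilled native electrophoresis protect the complexes about as well as I can. The deletion strain deals with unrelated dye reduction, and mass spectrometry checks identity. Those steps mainly guard against false bands, though, and I also need to worry about missing ones.

The trays contain electron acceptors but no added donor, so the substrate is whatever hydrogen dissolves from the chamber. That gas mixture is there to let the catalyst remove oxygen, and nothing establishes that it is enough for the assay. Pure hydrogen gives about 0.8 mM in solution, so 3.5% gives under 30 µM, replenished by diffusion through buffer and gel. It also shifts the hydrogen potential about 43 mV positive, to roughly −370 mV at pH 7, close to that of benzyl viologen.

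Tetrazolium traps electrons irreversibly, so I expect some staining. But Hox needs reductive activation, and its subcomplexes may differ in how readily they activate and in their hydrogen affinity. An abundant complex could stain while a scarce or reluctant form stays invisible. Would waiting fix that? It helps a slow enzyme, but not one that never activates or decays first, so a stable pattern does not prove completeness. Heavy loading cannot improve the driving force, and three cultures would share the same bias. The forms at risk include the partial assemblies that the mutant study most needs.

I would change the staining before compiling the list. I would keep the anaerobic preparation, then incubate the gels in hydrogen-saturated stain in a sealed vessel under 100% H2, gassing it outside the chamber and away from the palladium catalyst.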